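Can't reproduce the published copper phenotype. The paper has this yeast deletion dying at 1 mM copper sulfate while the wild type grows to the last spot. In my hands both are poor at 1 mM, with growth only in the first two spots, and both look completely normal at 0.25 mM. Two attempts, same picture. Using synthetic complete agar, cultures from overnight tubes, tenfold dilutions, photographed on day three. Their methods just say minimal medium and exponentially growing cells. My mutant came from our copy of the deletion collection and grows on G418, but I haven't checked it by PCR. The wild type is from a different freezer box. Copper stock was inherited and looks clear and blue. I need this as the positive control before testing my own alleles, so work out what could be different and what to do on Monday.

My best bet is that 1 mM is too harsh in your conditions and the informative dose lies between your two concentrations. Copper toxicity depends strongly on pH, amino acids and agar, so published doses transfer poorly. Wild-type background comes next, since CUP1 copy number varies between strains. An incorrect mutant is also possible, because G418 resistance only confirms the marker, although that wouldn't explain the sick wild type.

On Monday, streak the mutant and the collection's own parent (BY4741 for the usual MATa set), and check single colonies by PCR for both cassette junctions and loss of the ORF. Make fresh 100 mM copper sulfate (25 mg/mL of the pentahydrate), since appearance says little about concentration. Pour 0, 0.25, 0.4, 0.55, 0.7, 0.85 and 1 mM, adding copper at about 55 °C, in both SC and minimal medium with only the required supplements.

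Once you have colonies, dilute overnights and regrow for four to five hours, match the ODs, and spot the mutant and both wild types. Photograph on days two to four.

If a dose separates mutant from parent, use that for your alleles. If the verified mutant tracks its parent throughout, ask the authors for their strain and recipe, and use a cup2 (ace1) deletion as your copper-sensitive control meanwhile.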